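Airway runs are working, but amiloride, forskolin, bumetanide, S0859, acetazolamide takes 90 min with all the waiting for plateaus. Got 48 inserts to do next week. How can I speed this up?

I'd add S0859 and acetazolamide together if you only need the total bicarbonate-dependent current, which removes one slow plateau. If you need them separately, keep the full sequence on a subset from each group.

Give amiloride a fixed three to five minutes, but let forskolin and bumetanide settle, since unfinished responses spill into the next step. Check your existing traces for the earliest times that reach about 95% of each response. An hour is a reasonable target.

Warm and gas the next batch of buffer during each run, aliquot drugs beforehand, and borrow chambers if you can. With six chambers, 48 inserts is eight runs, so two a day finishes in four days even with your current protocol. Spread each group across days.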